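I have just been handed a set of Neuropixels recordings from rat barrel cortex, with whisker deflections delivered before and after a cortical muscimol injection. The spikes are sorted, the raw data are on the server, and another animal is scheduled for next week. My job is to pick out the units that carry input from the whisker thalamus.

I can't demand an unchanged rate, since muscimol in cortex may cost thalamic axons four fifths of their spikes. I'll compute after/before rates and look for stable units still firing among nearly mute neighbors. Then I'll average raw waveforms across channels, looking for a quick spike followed by a second peak longer than 1 ms on more than 10 channels. Units with both are putative axons. These expectations come from mouse visual cortex, and reports elsewhere are mixed, so next week I'll silence the whisker thalamus and check that the leftover firing disappears.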